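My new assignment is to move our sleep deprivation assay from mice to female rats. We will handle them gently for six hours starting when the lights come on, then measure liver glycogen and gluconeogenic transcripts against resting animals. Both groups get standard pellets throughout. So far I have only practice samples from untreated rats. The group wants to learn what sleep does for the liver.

I could easily credit sleep with an effect of energy balance. Mice can drop about 5% in weight with pellets available, although labs disagree and intake can be flat or doubled. Rats need their own check.

I'll therefore measure food eaten, subtracting spillage, and compare final weights with each rat's collection-time average from two earlier days. Any loss means I need sleeping, fasted rats or supplementation during handling, because equal rations alone would leave the cost of waking uncorrected. Extra eating means matching intake or fasting both groups, and I'll still watch for a deficit.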